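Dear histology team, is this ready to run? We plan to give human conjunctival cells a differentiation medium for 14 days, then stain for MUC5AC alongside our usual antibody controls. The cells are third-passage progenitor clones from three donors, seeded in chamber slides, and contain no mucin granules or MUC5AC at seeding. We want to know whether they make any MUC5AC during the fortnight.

Your plan reads manufacture from a final inventory, which can go wrong when material is carried over from the start and leaves slowly. That may be why primary conjunctival outgrowths can stain and secrete after their MUC5AC transcripts have become undetectable and the full-size protein has nearly gone. For those cultures, we ask for a time course of mRNA, large protein, and stored and released mucin, referenced to fresh donor cells.

Carry-over needs a starting supply, though, and your clones have none. Nor is there an explant in the chamber to contribute loaded goblet cells. Any specific MUC5AC signal must have been made during the 14 days, which is exactly what you are asking. Go ahead as written, fix on day 14, and send us the slides with their controls.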